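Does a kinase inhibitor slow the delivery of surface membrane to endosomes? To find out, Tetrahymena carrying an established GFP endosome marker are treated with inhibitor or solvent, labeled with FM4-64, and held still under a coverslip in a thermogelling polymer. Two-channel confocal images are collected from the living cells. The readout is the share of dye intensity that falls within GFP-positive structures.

Let S be the dye intensity overlapping GFP and T the total, giving a score of S/T. With time under the coverslip, Tetrahymena can develop apparent multivesicular phagosomes that accumulate FM4-64. If these add intensity P without GFP, the score becomes S/(T + P) = (S/T)(1 − f), where f = P/(T + P). Holding half the dye would halve the score, mimicking inhibition. This bias is predicted, so check scores against slide age. Polyethylene oxide especially favors these bodies, but thermogels also need screening. Hide GFP, inspect each cell's dye channel throughout its depth, and capture and quantify only cells with few or no large, vesicle-filled bodies.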